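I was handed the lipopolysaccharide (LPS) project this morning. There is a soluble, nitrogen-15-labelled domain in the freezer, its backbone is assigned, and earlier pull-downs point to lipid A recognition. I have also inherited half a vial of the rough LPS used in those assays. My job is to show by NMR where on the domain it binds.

That vial is tempting, but my peaks will respond only to ligand the protein can reach, and rough LPS may stay inaccessible even in detergent. I will get smooth LPS, because its O-antigen aids dispersal. I will begin at 0.1 mg/mL and check intensities against the free spectrum before each addition, since micelle binding could wipe out the domain's signals. If they hold, I will approach 0.8 mg/mL, expecting small shifts and no plateau. Precedent is thin, so I want the shifted residues to cluster before I believe them.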